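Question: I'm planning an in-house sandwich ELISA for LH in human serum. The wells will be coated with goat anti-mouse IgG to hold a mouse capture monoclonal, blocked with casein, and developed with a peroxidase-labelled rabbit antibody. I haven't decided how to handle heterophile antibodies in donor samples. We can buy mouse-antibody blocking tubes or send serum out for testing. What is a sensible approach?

Best answer: Your surface recognises a whole class of antibodies, and one of your options would add more of that class to every sample. Whenever a protective additive can attach to the assay's own machinery, it may change the reading independently of the problem it was bought to solve.

Blocker could bind your goat anti-mouse coat. You might predict simple competition and a uniform loss of signal, but that prediction fails for the Beckman Access/DxI LH assay, which also uses anti-mouse capture. There the tubes leave most sera about the same and falsely raise a minority by 2- to 40-fold, probably through that interaction, while Roche results hold steady. Your plate may behave differently, but similar jumps would pass for donors with high LH.

Start by comparing untreated sera with an outside Roche Cobas measurement. Then, if you want the tubes, test a varied panel with and without them by both methods, including several sera free of interference. Examine individual ratios and flag shifts above 2.8 times your CV. A suitable blocker should leave every clean serum stable. If some climb only in your ELISA, reject the tubes for that format, and don't accept the higher values as corrections.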